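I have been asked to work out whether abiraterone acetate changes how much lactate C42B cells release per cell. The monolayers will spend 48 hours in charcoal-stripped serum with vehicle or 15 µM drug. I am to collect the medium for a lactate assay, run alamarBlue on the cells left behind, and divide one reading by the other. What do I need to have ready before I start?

The denominator is what catches my eye, because it is alamarBlue from androgen-deprived C42B monolayers on abiraterone acetate. At 10–20 µM, that drug pushes fluorescence up while DNA and ATP remain flat or drop slightly. Dividing by it would make unchanged lactate release look reduced. A cell-free drug well would not warn me, as the compound alone leaves the dye unchanged.

I need PicoGreen, then. I will collect the medium, lyse each well, measure its DNA and divide the lactate released by that amount. Sister wells will go to CellTiter-Glo as a cross-check. If I also read alamarBlue before lysis, I can divide treated-to-vehicle fluorescence by treated-to-vehicle DNA, and anything above one is surplus signal per unit of DNA.

Is DNA certain to give me the true cell number? No. It avoids the false rise, as ATP does, but I cannot take agreement with direct counts for granted in these cultures. I will count a few vehicle and treated wells myself, and report lactate per nanogram of DNA.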